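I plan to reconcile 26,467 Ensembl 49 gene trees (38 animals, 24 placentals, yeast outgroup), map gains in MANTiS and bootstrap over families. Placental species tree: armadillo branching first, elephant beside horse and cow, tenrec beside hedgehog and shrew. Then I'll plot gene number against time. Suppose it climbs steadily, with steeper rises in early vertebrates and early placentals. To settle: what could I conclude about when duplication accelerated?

Reconciliation explains any disagreement with the species tree as duplication and loss, so that tree must be right. Mine isn't: elephant and tenrec belong together in Afrotheria. A correct single-copy gene tree uniting them would force a false duplication on an early placental branch, followed by losses. Across thousands of families, that could create the placental rise, and bootstrapping would simply reproduce the shared error. The much older vertebrate branches should be largely unaffected.

I could therefore tentatively infer an early vertebrate acceleration, consistent with the two whole-genome duplications. I could conclude nothing about a placental acceleration until I rerun with Afrotheria restored and alternative placental roots tested.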